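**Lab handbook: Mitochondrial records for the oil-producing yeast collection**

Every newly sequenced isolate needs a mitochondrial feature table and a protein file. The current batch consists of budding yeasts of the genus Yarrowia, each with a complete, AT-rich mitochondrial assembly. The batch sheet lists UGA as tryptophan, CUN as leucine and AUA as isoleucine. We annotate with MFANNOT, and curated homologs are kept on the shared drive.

1. **Run MFANNOT with the organisms' own code, table 4 (`-g 4`), and keep both the coordinates and the proteins.** Separate translation is needed for yeasts such as Saccharomyces, whose own code, table 3, makes MFANNOT accept upstream AUA codons as starts. The assignments on this batch sheet match table 4, so that problem does not arise and one ordinary run is enough.

2. **Export the protein file as it stands.** The program has already read CUN as leucine, AUA as isoleucine and UGA as tryptophan. Translating the same exons again would only reproduce the same proteins.

3. **Check the gene inventory against a close relative.** A missing gene may reflect an assembly gap or a missed prediction, so search the contig directly before recording a loss.

4. **Align each core protein with its curated homologs.** Confirm that the gene starts with AUG and that the N-terminus and overall length are reasonable. This is routine review for any automated annotation, and it reveals truncations and readthroughs that a simple gene count would miss.

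5. **Inspect the intron boundaries.** A misplaced junction or an overlooked short exon can occur under any table. Look for abrupt insertions or deletions in otherwise conserved parts of the alignment. If you edit a boundary, update that protein so that the two files still agree.

6. **Review any published records that you add to the set.** They may have been produced with other settings, so apply the same checks before comparing their genes with ours.

7. **File the results with translation table 4 on every coding feature.** Include the MFANNOT version, the command and any manual edits, so that a colleague can regenerate the same proteins from the stored coordinates.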